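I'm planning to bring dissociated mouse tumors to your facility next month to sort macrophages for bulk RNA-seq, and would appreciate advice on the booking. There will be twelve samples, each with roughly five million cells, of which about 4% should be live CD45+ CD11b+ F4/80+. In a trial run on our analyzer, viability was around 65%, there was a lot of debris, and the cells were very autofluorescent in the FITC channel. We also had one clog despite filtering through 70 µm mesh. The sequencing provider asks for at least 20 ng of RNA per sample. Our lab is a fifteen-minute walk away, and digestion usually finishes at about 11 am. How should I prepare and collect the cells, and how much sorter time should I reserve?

I'd reserve about five hours, from 12:30 or 1 pm to allow for staining, and ideally split the tumors into two days of six, at three hours each, with experimental groups balanced across days. At about 5,000 events per second on a 100 µm nozzle, each sample takes 17 minutes, or longer with debris, plus setup and rinses. You shouldn't need to sort everything, though. Each sample holds up to 200,000 macrophages, and 50,000 to 100,000 sorted cells should usually give 20 ng. Confirm that with a pilot sort and extraction on one spare tumor.

To reduce clogs, include DNase I at about 100 µg/mL in the digestion, lyse red cells if needed and wash well. Resuspend at 5 to 10 million cells per mL in calcium-free PBS with 2% FBS and 1 to 2 mM EDTA. Bring the samples on ice, and filter through 35 to 40 µm mesh immediately before each is loaded. If the pilot is still slow or clogs, CD45 or CD11b magnetic enrichment removes much of the debris and shortens the sort, at the cost of some cells and about 45 minutes.

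Block Fc receptors before staining, and leave FITC empty so it can serve as an autofluorescence channel. Don't gate out the bright cells, since many will be macrophages. Put F4/80 on APC and use a near-infrared viability dye. Adding Ly6G and Siglec-F helps exclude neutrophils and eosinophils. Bring unstained tumor cells, single-stain controls and an F4/80 fluorescence-minus-one control.

Collect into cold, serum-coated low-bind tubes containing 300 µL of buffer, then promptly pellet and lyse in RLT Plus with beta-mercaptoethanol. For scarce samples, sort directly into 750 µL of TRIzol LS, keeping the sorted volume to 250 µL, if the facility permits it. Check purity on a separate aliquot, take the lysates home on dry ice, and extract with a micro-scale kit and DNase treatment.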